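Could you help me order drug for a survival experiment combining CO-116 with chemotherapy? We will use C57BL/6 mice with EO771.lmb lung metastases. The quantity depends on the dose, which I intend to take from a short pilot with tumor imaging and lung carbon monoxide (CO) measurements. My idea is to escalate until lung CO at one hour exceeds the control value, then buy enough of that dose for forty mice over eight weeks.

In this model, CO-116 can slow metastases while one-hour lung CO stays at the control level. Escalating until it rises could take you past an effective dose and inflate your order. Start the pilot at 5 mg/kg intravenously three times weekly, pair every dose with its matched CO-depleted product, and follow weight and bioluminescence. Choose the lowest tolerated dose that clearly and meaningfully slows growth against that control, whatever the CO reading. Then order that dose in mg/kg × body mass in kg × 24 injections × 40 mice, plus a margin for losses.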